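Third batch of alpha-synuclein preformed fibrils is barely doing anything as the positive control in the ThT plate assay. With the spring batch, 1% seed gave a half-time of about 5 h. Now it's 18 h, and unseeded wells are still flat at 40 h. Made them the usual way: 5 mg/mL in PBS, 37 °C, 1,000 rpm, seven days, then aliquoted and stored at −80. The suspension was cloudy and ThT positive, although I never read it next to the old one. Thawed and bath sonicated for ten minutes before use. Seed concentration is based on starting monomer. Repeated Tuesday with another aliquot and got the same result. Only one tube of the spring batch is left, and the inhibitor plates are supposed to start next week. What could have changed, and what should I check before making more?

My best bet is too few fibril ends, from weak sonication or poor conversion. Cloudiness and ThT positivity exclude neither.

- Bath sonication varies with position, water level and temperature. Try a cup horn or contained probe, aiming for 50 to 100 nm by TEM.
- Low conversion makes your 1% an overestimate. Spin an unsonicated aliquot at 100,000 g for 30 minutes, measure supernatant A280, and dose by pelleted mass.
- The assay monomer or fibril polymorph may have changed.

Compare both batches on one plate, sonicated together, using a few microliters of spring seed and aliquoting the rest. If both are slow, suspect sonication or monomer. If only the new batch lags at matched mass and length, amplify spring seed at 5% in fresh monomer for three days, then retest before screening.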